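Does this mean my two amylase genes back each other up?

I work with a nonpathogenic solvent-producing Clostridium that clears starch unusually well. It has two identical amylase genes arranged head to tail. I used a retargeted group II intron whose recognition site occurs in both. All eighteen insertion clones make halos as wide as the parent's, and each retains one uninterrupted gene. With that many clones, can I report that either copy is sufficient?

You cannot say that yet, because you have not shown that you obtained both mutants. A shared target site does not ensure equal recovery. All eighteen introns could sit in a weakly expressed copy while its neighbor makes most of the enzyme. How often this happens with introns is uncertain, but you can check your own clones.

Run two PCRs on each, sharing a primer downstream of the intron site. Anchor one partner upstream of the whole duplication and the other across the junction between repeats. The enlarged product identifies the interrupted copy. Also confirm that the duplication is retained.

If both classes appear, compare their halos. If independent transformations keep giving one class, you have shown only that this copy is dispensable in your plate assay. Try allelic exchange with an arm specific to the other position. You can also compare reporters containing no promoter, the native promoter, and the junction with that promoter, while watching for growth defects. Reporters can implicate the untouched copy, but only its disruption can establish necessity.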